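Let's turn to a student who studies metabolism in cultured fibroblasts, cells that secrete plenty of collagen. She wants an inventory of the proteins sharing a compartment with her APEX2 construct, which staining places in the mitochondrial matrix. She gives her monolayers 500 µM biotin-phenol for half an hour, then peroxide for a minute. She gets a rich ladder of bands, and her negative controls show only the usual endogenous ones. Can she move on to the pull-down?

Yes, she can. This recipe causes trouble in tissue when surplus radicals have an open path to extracellular matrix, which can outshine the bait from micrometres away despite clean controls. There you would reduce substrate or time until biotin and bait overlap. But look at where her enzyme is. The inner mitochondrial membrane encloses it with densely packed protein, so the radicals are consumed inside and the collagen is out of reach. She should keep the standard conditions, take the customary image confirming mitochondrial biotin, and proceed with enrichment.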